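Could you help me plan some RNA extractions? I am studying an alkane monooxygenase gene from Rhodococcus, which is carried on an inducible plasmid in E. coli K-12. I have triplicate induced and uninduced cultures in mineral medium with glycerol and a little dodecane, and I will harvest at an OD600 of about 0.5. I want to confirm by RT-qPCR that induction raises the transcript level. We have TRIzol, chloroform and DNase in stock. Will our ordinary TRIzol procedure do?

Yes, it will. Extraction becomes difficult when the cells themselves are Rhodococcus or Gordonia, with their mycolic acid envelope. Those call for an hour in 40 mg/mL lysozyme at 37 °C and then a silica column, because steel beads, or lysozyme followed by TRIzol, mostly fail. In your experiment only the gene comes from Rhodococcus. The cells are E. coli, which has no mycolic acids and lyses readily in TRIzol.

1. Pellet 1 mL of each culture briefly in the cold, and remove the medium and any dodecane.
2. In a fume hood, immediately resuspend each pellet in 1 mL of TRIzol. Leave it for five minutes at room temperature.
3. Add 200 µL of chloroform, shake for 15 seconds, and wait three minutes.
4. Spin at 12,000 × g for 15 minutes at 4 °C. Transfer the upper phase to a fresh tube without touching the interface.
5. Mix in 500 µL of isopropanol, wait ten minutes, and spin at 12,000 × g for ten minutes at 4 °C.
6. Wash the pellet with 1 mL of 75% ethanol and spin at 7,500 × g for five minutes. Remove the ethanol, air-dry briefly, and dissolve in 30 µL of RNase-free water.
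7. Treat with DNase, then remove or inactivate the enzyme as its supplier directs.
8. Measure the concentration, look for an A260/280 near 2.0, and confirm distinct 23S and 16S bands on a gel.
9. Reverse-transcribe equal amounts of RNA. Include a control without reverse transcriptase for every sample, since leftover plasmid will amplify with your primers.
10. Run the qPCR with no-template controls, normalize to reference genes that are stable under induction, and compare the two groups.

You need no additional lysis reagents for this job.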